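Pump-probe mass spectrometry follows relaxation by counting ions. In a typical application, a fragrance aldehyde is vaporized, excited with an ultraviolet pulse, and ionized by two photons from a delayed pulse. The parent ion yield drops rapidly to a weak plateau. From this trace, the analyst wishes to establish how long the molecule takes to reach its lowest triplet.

Equating the drop with arrival in the lowest triplet can make the cascade seem far too fast. Ion yield also falls when molecules enter a state that ionizes poorly, however long they remain there. Counting ions involves the same preference as analyzing electrons: the promoted electron leaves, and the vacancy stays. A deep vacancy therefore requires enough energy to make a highly excited cation.

For each singlet and triplet, calculate the main orbital occupation and identify the cation state with the same vacancy. At the neutral excited state's geometry, take the energy difference between them and subtract it from the combined energy of the two probe photons. Little or no surplus marks a possible blind spot. Triplets without a corresponding low singlet deserve special scrutiny.

This estimate indicates risk, and a measurement must settle the matter. Record extreme-ultraviolet photoelectron spectra, or avoid ionization through transient absorption in hexane at the same excitation wavelength. An intermediate that visibly accumulates cannot be too fleeting to observe. Its lifetime in hexane, however, must not be quoted for the vapor.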